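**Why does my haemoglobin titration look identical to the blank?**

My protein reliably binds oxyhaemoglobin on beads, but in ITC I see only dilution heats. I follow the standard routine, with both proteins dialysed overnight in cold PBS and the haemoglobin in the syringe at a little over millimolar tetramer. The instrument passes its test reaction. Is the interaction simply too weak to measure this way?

Repeat the dialysis using fresh proteins and fresh 1 mM β-mercaptoethanol (70 μL per litre), and run your blank in that dialysate. Without reductant, oxyhaemoglobin that concentrated can give a false negative after one cold night, probably because it generates oxidants that damage the contact surface. Your trace therefore cannot tell you the affinity yet.

If your protein needs its disulphides, omit the reductant and promptly titrate it at 600–800 μM into freshly gel-filtered haemoglobin at 20–40 μM. This advice comes from a single system, so check old and new haemoglobin with a known binder.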